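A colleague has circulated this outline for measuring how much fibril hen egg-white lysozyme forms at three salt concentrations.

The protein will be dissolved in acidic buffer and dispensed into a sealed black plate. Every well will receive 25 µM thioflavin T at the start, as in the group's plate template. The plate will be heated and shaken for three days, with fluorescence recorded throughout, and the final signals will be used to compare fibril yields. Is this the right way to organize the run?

The outline needs a pilot to choose the dye concentration, because the dye will be present during assembly and the result is an amount. For dilute, insect-derived full-length p53, 10 or 20 µM ThT in the reaction reduces the aggregation detected, while 1 µM shows aggregates without significantly altering their formation. Neither finding can be assumed for lysozyme fibrils in a plate. Your 25 µM may be fine, and 1 µM may be too faint. Subtracting a blank cannot decide this, since a blank contains no assembling protein.

Please run the pilot as follows.

1. Prepare replicate reactions with no dye, 1 µM and 25 µM ThT, adding 5 µM if you want an intermediate candidate. Match the solvent and include dye-only blanks.
2. Heat and shake them together for the full three days, then read the wells that contain dye.
3. Bring every sample to the same low ThT concentration. For example, resuspend each thoroughly, dilute each 25-fold in the same buffer, and add dye where needed to reach 1 µM. This keeps the protein concentrations equal too.
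4. Read them all promptly. The material grown without dye must stand clearly above its blank. If dilution makes it too faint, collect and wash all samples identically and restain them in a smaller volume.
5. Compare each sample with that reference. A remaining shortfall points to inhibited assembly. A high-dose sample that initially read below the 1 µM sample but now agrees with the reference points to a detection artifact. A sample that read clearly at first and now agrees has an acceptable dose for this endpoint.

Include each salt condition, since you intend to compare their yields. Then put into the template the lowest concentration that gives a usable signal and agrees with the reactions grown without dye.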